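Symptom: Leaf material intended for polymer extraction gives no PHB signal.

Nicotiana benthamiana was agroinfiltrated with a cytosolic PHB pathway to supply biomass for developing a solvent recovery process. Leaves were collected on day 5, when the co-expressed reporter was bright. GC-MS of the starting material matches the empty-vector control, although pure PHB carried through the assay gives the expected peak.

Likely cause: The leaves were collected too soon. Cytosolic PHB can remain below detection throughout the reporter peak at days 3–5.

Remedy: Before changing the construct, start another batch. Re-infiltrate the same areas on day 5 with an identical, freshly grown mixture, and collect on day 13. Treat controls alike. Record any injury instead of cutting the run short for fear of toxicity. Verify that PHB exceeds the control signal and quantification limit. This schedule has not been optimized, so pilot any shortcut before relying on it.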